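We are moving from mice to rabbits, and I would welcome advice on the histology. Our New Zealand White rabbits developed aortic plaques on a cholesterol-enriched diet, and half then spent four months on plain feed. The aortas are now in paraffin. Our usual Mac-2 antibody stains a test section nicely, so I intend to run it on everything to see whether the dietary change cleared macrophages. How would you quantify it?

I would quantify macrophages with RAM11, the usual broad marker in rabbits, and make Mac-2 the second stain. Many macrophages in established plaques lack its target, galectin-3. Withdrawing cholesterol can cut that unstained population by something like half, so your plain-feed animals could lose macrophages without losing Mac-2 signal.

Choose three to five sections per rabbit at matched aortic levels. Label RAM11, galectin-3 and nuclei together, or use neighbouring sections, and count the full plaque. Compare RAM11 between diets to answer your question. Separately, report each rabbit's f, the double-labelled count divided by the RAM11-positive count.

To check that the results hang together, multiply the withdrawal-to-control Mac-2 ratio by f(control)/f(withdrawal). Expect only approximate agreement with the RAM11 ratio, because area is not cell number. The rabbit evidence is limited, so measure f in your own tissue and do not carry over your mouse values.

Any claim that the diet stabilised the lesions will also need collagen, smooth muscle and necrotic core measurements.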